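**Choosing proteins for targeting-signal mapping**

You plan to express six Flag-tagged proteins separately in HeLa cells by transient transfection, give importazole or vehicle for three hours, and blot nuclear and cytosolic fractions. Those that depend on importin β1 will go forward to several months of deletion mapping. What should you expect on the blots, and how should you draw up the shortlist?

1. Keep candidates that show no cytosolic buildup, because importazole can weaken both bands even while impairing import.
2. Run a Flag-tagged non-nuclear protein alongside to expose any general decline.
3. Blot whole lysates of every construct, since results differ between labs and the control may not track your candidates. If a total rises or diverges, normalize to it and confirm by imaging.
4. Where totals fall together, nuclear loss alone could select the wrong proteins. Shortlist those that reproducibly lose proportionally more nuclear than cytosolic signal, provided the control shows no similar nuclear loss.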